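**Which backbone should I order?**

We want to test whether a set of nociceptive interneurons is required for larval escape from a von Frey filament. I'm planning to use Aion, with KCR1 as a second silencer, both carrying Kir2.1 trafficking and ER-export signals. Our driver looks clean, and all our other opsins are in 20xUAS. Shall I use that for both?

**Best answer:** Put Aion in 5xUAS, but get the validated 20xUAS KCR1 lines. With those signals, Aion silences adequately at 5xUAS, while 20xUAS can blunt escape before illumination and make your neurons look less important. The evidence is narrow, and KCR1 doesn't necessarily share the problem.

For each, compare unlit, retinal-fed larvae against driver-only and effector-only controls, since a light effect alone won't reveal a damaged baseline. If escape is abnormal, rule out stray light and retest Aion after 595 nm closing light. Still abnormal larvae need lower expression.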